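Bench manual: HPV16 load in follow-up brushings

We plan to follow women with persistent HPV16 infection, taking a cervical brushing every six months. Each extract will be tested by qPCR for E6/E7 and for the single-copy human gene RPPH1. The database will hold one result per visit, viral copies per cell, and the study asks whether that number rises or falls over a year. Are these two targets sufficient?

A brushing yields a mixture of human and viral DNA. Each diploid cell contributes two RPPH1 copies, and viral genomes usually contribute E6/E7 whether they are episomal or integrated.

One viral region becomes misleading when it is used to declare the whole genome intact, since breaks elsewhere go unseen. An integration study therefore needs amplicons spanning E1 through L1. This study only counts copies, and its target usually survives integration, so the ordinary assay is right.

1. Run both targets in triplicate, each with its own standard curve, because their efficiencies can differ.

2. Include no-template wells to reveal contamination and a shared control on every plate to reveal drift.

3. Repeat any sample whose RPPH1 falls below the standard curve, since a weak denominator makes the result unreliable.

4. Calculate copies per cell as 2 × E6/E7 copies ÷ RPPH1 copies. This corrects for how many cells the brush collected.

Go ahead with the two targets, and compare each woman's load across her visits.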